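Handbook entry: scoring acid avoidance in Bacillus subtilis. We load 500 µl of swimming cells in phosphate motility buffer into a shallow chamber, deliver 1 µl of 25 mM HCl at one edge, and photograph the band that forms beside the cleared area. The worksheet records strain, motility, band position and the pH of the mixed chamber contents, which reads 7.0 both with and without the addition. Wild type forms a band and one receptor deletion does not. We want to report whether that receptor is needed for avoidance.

Band assays can mislead when the dose acidifies the whole chamber, because a mutant may then fail to band in acidified medium despite sensing gradients normally. Here the mixed dose is 25 mM × 1/501, or about 0.05 mM, and the measured pH stays at 7.0. The cells meet a local gradient against a steady background, so use the standard procedure.

1. Confirm that both strains swim well, since poor motility also prevents banding.
2. Match cell density and growth phase, because both affect how visible a band is.
3. Run a buffer-only addition and a matched NaCl addition to rule out effects of pipetting and chloride.
4. Include a motile, nonchemotactic strain to show what the chamber looks like without steering.
5. Photograph independent cultures at the same time point, and score them blind to keep expectations out of the result.
6. Restore the gene to check that the deletion caused the defect.

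If the controls hold, report that the receptor is required for acid avoidance under these conditions. This does not establish that it detects protons directly.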